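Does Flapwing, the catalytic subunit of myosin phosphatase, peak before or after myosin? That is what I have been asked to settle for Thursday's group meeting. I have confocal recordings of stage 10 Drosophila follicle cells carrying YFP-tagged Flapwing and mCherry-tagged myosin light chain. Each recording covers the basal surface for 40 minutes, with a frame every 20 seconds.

The natural first move is to outline each cell, trim away the junctions, and plot mean YFP. But phosphatase moves toward the myosin patch from elsewhere in the same plane, so its basal total hardly varies. With even depletion, a mask covering fraction f of the cell, around a patch covering fraction p, retains p(1 − f)/[f(1 − p)] of the local amplitude. For p = 0.25 and f = 0.8, I would keep just one twelfth.

Instead, I'll register on centroids and use time-averaged mCherry to position a small, fixed square inside the brightest medial patch's half-maximum contour. There is no established size, so I'll try several and use the smallest with a stable lag.

I'll read both colors there and across the whole cell, correct bleaching, and normalize each trace to its mean. Then I'll locate the peak of corr[myosin(t), Flapwing(t + τ)]. Positive τ puts Flapwing second. I expect roughly a minute's lag within a cycle of six to seven minutes. Thursday's slide needs both spatial scales, because local pulses beside a flat total are what suggest redistribution.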